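RNA from cells that were never crosslinked ought to pass straight through nitrocellulose, leaving only RNA bonded to protein. According to today's reading, some membranes keep it anyway and inflate the bound signal. Nobody knows why.

I also read about an enzyme that cuts and rejoins sugar chains. It can look far weaker on cellulose than on dissolved substrates, probably because it sticks to fibres and reaches few chains. Even tight replicates conceal this. In both cases, a solid keeps something that was assumed to move freely.

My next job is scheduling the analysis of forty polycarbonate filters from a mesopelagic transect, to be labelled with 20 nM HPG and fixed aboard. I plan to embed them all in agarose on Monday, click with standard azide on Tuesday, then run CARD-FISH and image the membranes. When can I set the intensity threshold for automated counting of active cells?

Before setting any threshold, I should ask what solid my label meets on Tuesday. Large surfaces can collect solutes, lowering what is free and raising what is bound. My agarose stands where the membrane and fibres did, with dye as the solute. Since I image the solid, I should expect excess signal, as with the RNA, though the mechanisms may differ. Embedding first does about double background, possibly through retained dye. A threshold high enough to exclude that glow would discard faint cells and understate activity along the transect.

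Monday therefore becomes click day: bare wedges, 30 minutes, three washes and drying. I'll use 5–10 µM picolyl azide, as standard azide would halve my detections for the separate reason that it reacts less efficiently. Embedding and hybridisation follow, then transfer to 3% gelatine-coated slides to lower background about threefold. Once a pilot confirms cell and signal retention, I'll fix the exposure and set a threshold that passes under 2% of identically treated killed cells.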